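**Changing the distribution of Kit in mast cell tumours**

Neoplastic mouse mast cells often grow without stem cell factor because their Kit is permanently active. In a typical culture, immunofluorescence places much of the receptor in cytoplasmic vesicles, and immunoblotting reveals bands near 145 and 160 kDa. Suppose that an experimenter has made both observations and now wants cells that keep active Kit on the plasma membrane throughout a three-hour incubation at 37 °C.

Two uptake routes must be closed together. Pitstop 2, hypertonic sucrose and AP-2 knockdown each obstruct clathrin-mediated entry, but the receptor then appears to take a filipin-sensitive route to faster destruction. With either chemical treatment, depletion is visible by three hours.

Add 50 µM Pitstop 2 and 1 µg/mL freshly prepared, light-protected filipin at the outset, and maintain both throughout. Include vehicle and single-drug cultures. Fix half the samples in 4% paraformaldehyde for 20 minutes, permeabilise and stain for Kit. Blot the remainder, expressing the mature 160 kDa band relative to a cytosolic control such as p85.

Retention is demonstrated when Kit lines the plasma membrane and the normalised mature band is preserved relative to vehicle. Images alone can mislead, because degradation also empties vesicles of Kit. Expect little change with filipin alone, loss with Pitstop 2 alone and protection with both.

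This protection has limited support, and findings are inconsistent across laboratories. Establish the pattern with all four conditions in each new line.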